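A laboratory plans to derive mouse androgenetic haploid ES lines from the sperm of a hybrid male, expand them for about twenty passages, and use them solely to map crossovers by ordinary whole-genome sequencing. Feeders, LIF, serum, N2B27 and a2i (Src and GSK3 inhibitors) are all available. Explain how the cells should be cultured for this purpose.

Model answer: Lengthy expansion can change what cells inherit even while they grow well. If these lines remain in serum plus a2i, they gradually lose paternal methylation at H19 and IG-DMR, probably through serum exposure. For semi-cloning, that would require moving to serum-free N2B27 after one or two passages.

Such loss may well happen here, but it matters only if the result depends on methylation. Crossovers are read from the pattern of strain-specific bases, which demethylation leaves unchanged.

Ordinary serum culture will therefore do. Plate zona-free blastocysts on feeders in 15% serum with a2i and 1,000 U/mL LIF, expand in that medium, and sort haploid cells for sequencing. No medium switch or imprint assay is needed.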